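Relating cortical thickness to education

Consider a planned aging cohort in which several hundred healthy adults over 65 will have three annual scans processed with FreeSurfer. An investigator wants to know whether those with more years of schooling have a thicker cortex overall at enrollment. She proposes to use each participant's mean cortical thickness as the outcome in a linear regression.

Use mean thickness as proposed. Whole-cortex averaging disappoints when the outcome is each older adult's rate of change. There it is barely more reliable than a typical region, and six to eight years of follow-up are advisable. This question, however, concerns thickness at enrollment. Standing differences between people are large relative to scan error, so one good scan measures them well, and the length of follow-up is irrelevant. Inspect the baseline surfaces, regress mean thickness on schooling with adjustment for age, sex and scanner, and report the coefficient with its confidence interval.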